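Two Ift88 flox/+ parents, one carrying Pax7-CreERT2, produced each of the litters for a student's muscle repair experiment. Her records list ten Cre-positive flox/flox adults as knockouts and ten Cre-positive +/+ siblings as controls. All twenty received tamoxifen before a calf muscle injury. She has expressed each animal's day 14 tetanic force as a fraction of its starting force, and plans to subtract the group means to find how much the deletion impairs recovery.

A control mean is the average of the genotypes within it, weighted by their shares. Let mice with two working Ift88 copies recover to a mean of W, and let knockouts recover to W − D.

Induced loss of one copy in muscle stem cells can lessen both ciliation and regeneration, although the amount remains uncertain. We therefore write the heterozygote mean as W − hD, where h could be measured in a separate heterozygous group. If such mice make up a fraction p of controls, the control mean is

(1 − p)W + p(W − hD) = W − phD.

Subtracting the knockout mean leaves D(1 − ph). The effect is thus understated whenever the controls include Cre-positive, tamoxifen-treated heterozygotes with a deficit.

In this experiment the parents are heterozygous, but every control is +/+. Hence p = 0, and the expected difference is D whatever the value of h. Cre and tamoxifen are matched as well.

She should subtract the means as planned. The standard error is √(s₁²/10 + s₂²/10), where s₁ and s₂ are the group standard deviations, and the 95% confidence interval extends about 2.1 standard errors on either side.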